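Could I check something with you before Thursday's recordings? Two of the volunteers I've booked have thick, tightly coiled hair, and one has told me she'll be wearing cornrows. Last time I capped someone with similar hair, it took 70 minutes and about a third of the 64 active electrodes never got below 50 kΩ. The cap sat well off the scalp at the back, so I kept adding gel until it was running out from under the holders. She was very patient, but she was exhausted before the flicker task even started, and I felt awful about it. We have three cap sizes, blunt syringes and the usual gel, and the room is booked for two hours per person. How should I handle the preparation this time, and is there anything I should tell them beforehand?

I'd spend the time on parting the hair before the cap goes on. Your trouble was most likely hair lifting the electrodes off the scalp, and extra gel mostly just bridges neighbours. Cornrows may be easier, since they leave scalp exposed.

Message both volunteers today with a photo of the cap, and explain the gel and timing. Ask them to come with a clean scalp and fully dry hair, without oils or leave-in products if possible. The cornrows can stay, but ask about their thickness and any extensions or bun, and warn her that gel can be hard to rinse from braids. Offer to rebook for just before she has them redone.

For loose hair, ask the volunteer to make flat braids or twists, ideally at home, with partings along the midline and over O1/O2 and PO7/PO8. Measure over the hair, choose the snuggest comfortable cap, and hold the back down with elastic netting or a light bandage. Do the ground and reference first, since every channel depends on them, then the posterior sites. Ease the hair aside with the blunt tip until you touch scalp, swirl gently, and inject a little gel as you withdraw. Give it five minutes before reworking anything. If a holder sits on a braid, angle in from the nearest parting or skip it.

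Stop at 30 to 40 minutes. For a flicker response, the ground, reference and eight to ten good posterior channels will usually do, plus eye channels if fixation matters. Aim for under 25 kΩ, but active electrodes often record well at 50 or above, so run a minute of flicker and look for the peak. If the back still won't sit down, secure a few electrodes directly in the partings, if your system allows, and note their positions.

Give them a break before the task, and keep 15 minutes at the end, with warm water in a spray bottle, conditioner and towels ready.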